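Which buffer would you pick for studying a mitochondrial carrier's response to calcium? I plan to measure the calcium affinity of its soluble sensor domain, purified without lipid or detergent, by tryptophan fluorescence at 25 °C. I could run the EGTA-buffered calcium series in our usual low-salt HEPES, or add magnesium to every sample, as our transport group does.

Best answer: A zero point with nothing replacing the test agent can make generic effects look specific. In fly neurons, for instance, even a silencing hairpin with no target can activate the energy sensor AMPK, which hairpin-free controls miss.

Your colleagues' version of that problem requires a membrane. Their anionic liposomes can stop transporting when stripped of divalent cations in low salt, apparently through destabilisation, so adding calcium mimics regulation. Your domain is free in solution, with no vesicles to destabilise.

Use your usual buffer. Magnesium is there to support the lipids in transport assays, and you have none to support. Calculate free calcium at each point, keep the pH constant, fit the binding curve, and report the affinity with its buffer conditions.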